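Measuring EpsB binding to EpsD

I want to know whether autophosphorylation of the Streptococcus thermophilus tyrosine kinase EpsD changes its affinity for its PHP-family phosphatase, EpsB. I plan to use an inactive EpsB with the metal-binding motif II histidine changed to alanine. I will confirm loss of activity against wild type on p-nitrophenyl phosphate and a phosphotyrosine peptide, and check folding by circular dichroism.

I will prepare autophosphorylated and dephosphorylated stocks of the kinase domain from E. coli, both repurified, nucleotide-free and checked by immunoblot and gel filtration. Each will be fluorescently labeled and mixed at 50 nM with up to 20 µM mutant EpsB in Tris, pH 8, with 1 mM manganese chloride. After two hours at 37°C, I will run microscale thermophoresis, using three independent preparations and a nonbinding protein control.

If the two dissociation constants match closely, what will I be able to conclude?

At the top of your titration, each EpsD molecule spends two hours with a 400-fold excess of mutant phosphatase, in warm, mildly alkaline buffer containing manganese. Those conditions favor any activity the mutant retains. Removing one metal ligand can slow a PHP enzyme enormously without stopping it, and 1 mM manganese may partly restore occupancy of the weakened site.

Very little activity would matter. Once EpsD is mostly bound, a rate of just one dephosphorylation per complex every three hours would remove roughly half the phosphate from a site during your incubation. Your p-nitrophenyl phosphate and peptide assays could easily score that as inactive, because such assays usually rely on many turnovers per enzyme. With no nucleotide present, EpsD cannot replace what it loses.

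Binding will probably equilibrate within minutes, so the remaining time mainly allows the two EpsD stocks to become alike. Adding EpsB also speeds that conversion over the very range where the binding curve rises. You could get smooth, reproducible curves with matching dissociation constants because both samples were largely dephosphorylated by the time you read them.

Your other controls address different problems. Circular dichroism argues against gross misfolding, gel filtration against aggregated stocks, and the nonbinding protein against general stickiness. The immunoblots establish that the stocks differed before mixing, but say nothing about their state at measurement, and independent preparations would all share this weakness.

A match alone would therefore not show that affinity is independent of phosphorylation. I cannot tell whether your mutant retains enough activity, but I am confident the planned checks leave that possibility open.

I would shorten the incubation to the minimum that gives a stable binding signal. Then quench parallel mixtures in SDS at the time of reading, including the highest EpsB concentration, and quantify phosphotyrosine relative to total EpsD against a sample without EpsB. If the phosphate is retained and the constants still match, you can conclude that autophosphorylation makes no difference, within your precision, to this kinase domain's affinity for the mutant.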